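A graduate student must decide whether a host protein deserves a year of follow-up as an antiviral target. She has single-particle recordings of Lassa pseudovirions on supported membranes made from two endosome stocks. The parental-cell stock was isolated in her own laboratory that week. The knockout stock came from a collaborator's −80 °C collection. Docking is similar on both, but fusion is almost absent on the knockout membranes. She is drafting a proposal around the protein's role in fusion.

**Question 1. Do these recordings justify the project?**

They do not yet, because only the knockout endosomes were frozen. Freezing alone can yield malformed membranes that permit docking but not fusion. Loss of the usual smooth appearance would point toward damage, while normal binding offers no reassurance.

**Question 2. What should she do before committing?**

She should isolate both stocks in parallel, store them at 4 °C and spread membranes as needed within two weeks. She should check smoothness and measure fused/docked efficiency when the stocks are fresh and at every session, comparing the two on the same day. A defect that persists on smooth membranes across independent isolations would support the proposal.

**Question 3. Could refrigeration distort the answer too?**

It could if the stocks differed in age, since about a quarter of fusion permissiveness may be lost over two weeks. That figure is not established across cell sources. She should therefore match storage times and track each stock against its own baseline, without applying a fixed correction.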